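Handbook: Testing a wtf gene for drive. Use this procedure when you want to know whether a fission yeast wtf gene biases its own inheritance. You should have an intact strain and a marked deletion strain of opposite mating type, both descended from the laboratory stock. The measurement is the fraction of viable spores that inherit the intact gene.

Most people confirm the deletion and markers, then mate. That misses a paralog that has picked up driver sequence by gene conversion during an earlier cross. It can act as an antidote and pull transmission toward 50%, even in supposedly isogenic stocks.

1. Rank the other wtf genes by protein similarity to the target's poison. Put close, antidote-only paralogs first, including imperfect matches, because small changes can make them protective.
2. Amplify the target and candidates from both actual parents with unique flanking primers, and Sanger-sequence each whole gene. Band sizes miss substitutions, and short reads can map to the wrong paralog.
3. Align each allele to its reference, the other parent's allele and the driver. Examine the last exon, repeat counts and C-terminal residues, since one repeat can decide suppression.
4. If you find a suspect, use another verified stock or delete it in both parents. Compare crosses with and without it, because sequence alone proves nothing about protection.

How often such alleles arise is unknown, and this screen will miss unrelated suppressors.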